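An inhibitor that disturbs two processes reports their combined effect under one name. I keep meeting this in my reading. In dendrites, blocking N-type calcium channels can raise calcium entry, because potassium channels that depend on them stop cutting the spike short, leaving other calcium channels open longer.

Likewise, aminooxyacetate, meant to block bacterial hydrogen sulfide production, can make cultures give off more. It probably inhibits sulfide-consuming enzymes that use the same cofactor as its target, while other producers carry on.

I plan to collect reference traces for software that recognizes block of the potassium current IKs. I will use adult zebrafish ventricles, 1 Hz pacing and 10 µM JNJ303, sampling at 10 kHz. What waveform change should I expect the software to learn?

My labels would come from a drug's name, while the traces would contain all its actions. Like calcium or sulfide, the waveform sums competing processes, so the software could learn another current's signature as IKs.

Those cases cannot predict the shape. JNJ303 happens to delay early repolarization, probably off-target, since its IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM. I should expect a longer plateau with little change in the downstroke. I will use 100 µM chromanol 293B instead, accepting the IKs label only if the interval from 25% to 80% repolarization lengthens and prolongation grows after IKr block with 10 µM E4031. JNJ303 detectably meets neither requirement.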